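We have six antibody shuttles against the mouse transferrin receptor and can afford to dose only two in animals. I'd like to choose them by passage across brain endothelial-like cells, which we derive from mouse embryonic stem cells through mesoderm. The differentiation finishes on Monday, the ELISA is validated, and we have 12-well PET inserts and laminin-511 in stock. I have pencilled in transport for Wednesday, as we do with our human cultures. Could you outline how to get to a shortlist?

Move transport to Monday or Tuesday of the following week. Many human stem-cell models peak two days after seeding, but these mouse cells need about a week. On Wednesday, leakage could make all six shuttles look alike.

1. Coat the inserts (1 µm pores) with 80 µg/mL collagen IV and 20 µg/mL fibronectin. Expect only about half the resistance on laminin-511.
2. On day 0, seed 1 × 10⁶ strained cells/cm² in mouse brain endothelial medium with 5% serum, 5 ng/mL bFGF and 10 µM retinoic acid.
3. Fill the lower chamber with equal parts endothelial and astrocyte-conditioned media, supplemented with bFGF, retinoic acid and 1.4 µM hydrocortisone. Include 10 µM Y-27632 at seeding.
4. Change the medium daily, including the weekend. Maintain retinoic acid, because the barrier stays weak without it.
5. Track transendothelial electrical resistance (TEER) as (resistance − blank resistance) × area. Readings below half the final value are normal on days 2–3, so keep the batch.
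6. Assay when TEER levels off within days 5–10, using inserts that read at least 300 Ω·cm². Reserve ELISA time afterwards.
7. Apply each shuttle to the upper chamber and sample the lower one over time. Include a non-transported antibody of similar size, sodium fluorescein and coated cell-free inserts.
8. Calculate Papp = (dQ/dt)/(A × C₀) from the receiver accumulation rate, area and donor concentration. Remove the filter's contribution with 1/Pe = 1/Papp − 1/Pblank. Fluorescein Pe should be near 2 × 10⁻⁵ cm/min.
9. Shortlist the two shuttles that most clearly and reproducibly exceed the control antibody.

This guidance rests on one cell line in one laboratory, so first run a TEER time course on yours, with laminin-211 as an alternative coating. The cells are partly epithelial in character, and your animal work will need to confirm the ranking.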